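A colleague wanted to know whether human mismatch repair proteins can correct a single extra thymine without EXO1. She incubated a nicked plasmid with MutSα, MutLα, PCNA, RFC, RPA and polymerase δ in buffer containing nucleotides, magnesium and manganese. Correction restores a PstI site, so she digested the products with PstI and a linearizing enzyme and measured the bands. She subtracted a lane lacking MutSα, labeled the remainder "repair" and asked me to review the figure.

The figure needs a different blank. PstI can nick the insertion-free strand of an uncorrected +T site. If MutLα has cut the other strand within about five nucleotides, the DNA usually separates into repair-sized fragments without any synthesis. Removing MutSα should also remove the MutLα nicks, so her blank conceals this contribution. Only a small fraction of molecules is affected, but that matters when repair is weak.

I recommend repeating the experiment as follows.

1. Treat covalently closed, supercoiled substrate with PstI alone. Nicked circles reveal single-strand cutting. Confirm with oligonucleotide heteroduplexes nicked beside the insertion.
2. Consider a C-C mispair, which is much less susceptible, though not immune.
3. Most importantly, if she keeps +T, prepare a blank lacking only polymerase. MutSα, MutLα and every other ingredient must stay unchanged.
4. After the double digest, calculate 100 × fragments / (fragments + full-length linear DNA) for each lane. Subtract the new blank from the complete reaction and show both raw percentages.
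5. Verify once that endonuclease-dead MutLα eliminates the cleavage in that blank.

The difference estimates synthesis-dependent repair, which can include strand displacement by polymerase δ without mispair recognition. Less enzyme, a nick 3′ to the mispair or polymerase ε would reduce that route. To test mispair dependence, she should use the human counterpart of the binding-defective yeast Msh2-Msh6(F337A), which should abolish genuine repair. She should not subtract the lane without MutSα, since removing the yeast complex can increase displacement and exaggerate background. Human MutSα may not behave this way. More displacement without it than with the mutant would show that it does.

The subtraction is approximate, because polymerase may truly repair some molecules counted in the blank. The artifact may also be smaller with magnesium alone or with EXO1, so she should measure it under her own conditions.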